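Split-luciferase assays are meant to measure tagged protein in delivery particles by the light it generates. I read that untagged particles give signal too, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this, so scarce cargo is overestimated.

Resistance measurements on gut cell layers have a similar weakness. They should report how well the cells are sealed, but added yeast raise the value for hours, perhaps just by settling there, and can mask loosening junctions. In both cases, something that comes along with the treatment contributes to the number.

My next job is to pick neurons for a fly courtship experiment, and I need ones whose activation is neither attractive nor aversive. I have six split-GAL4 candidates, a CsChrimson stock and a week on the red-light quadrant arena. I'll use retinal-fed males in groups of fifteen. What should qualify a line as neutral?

Illumination accompanies activation much as particles accompany the tag, and like the yeast it could hide an opposing change. There is some evidence, without an explanation, that empty split-GAL4 controls approach red light where empty conventional GAL4 controls don't. By choosing lines that score zero, I could select precisely those whose aversiveness offsets that attraction.

I needn't abandon the readout, as one does with yeast, because I can build the equivalent of an untagged particle. I'll cross both empty hemidrivers, at matching insertion sites, to my effector stock and interleave the offspring with the candidates, keeping retinal, rearing and light the same. I'll fix a margin beforehand, say ±0.1 in preference index. A line qualifies only if the entire confidence interval for its difference from that control lies inside the margin.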